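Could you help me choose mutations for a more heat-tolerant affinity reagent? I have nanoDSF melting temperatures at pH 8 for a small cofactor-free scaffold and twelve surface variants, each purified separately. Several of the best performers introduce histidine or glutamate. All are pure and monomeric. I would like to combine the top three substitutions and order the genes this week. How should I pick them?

First establish that the ranking belongs to the proteins themselves. Surface histidines and carboxylates can capture stray metal, such as zinc, during preparation. A variant could then melt higher because it holds metal, and lose that advantage in a cleaner buffer. How common this is remains unclear, so measure it before ordering.

1. Save an untreated half of the parent and every variant.
2. Equilibrate washed Chelex in your buffer until the pH stays at 8. Gently mix the other halves, the buffer and any ligand separately with about 50 mg/mL for an hour.
3. Take off the resin, move to metal-free tubes, and verify pH and concentration.
4. Run matched triplicate melts and find Tm(untreated) − Tm(treated) for each protein.
5. Where that clearly exceeds scatter, check that 1 mM EDTA agrees, that retreatment changes nothing, and that one equivalent of the suspected metal raises Tm again. Recovery argues against damage.

Now rank by Tm(treated variant) − Tm(treated parent), and combine the substitutions whose gains survive. Test the combined protein in the same way, since gains need not add.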